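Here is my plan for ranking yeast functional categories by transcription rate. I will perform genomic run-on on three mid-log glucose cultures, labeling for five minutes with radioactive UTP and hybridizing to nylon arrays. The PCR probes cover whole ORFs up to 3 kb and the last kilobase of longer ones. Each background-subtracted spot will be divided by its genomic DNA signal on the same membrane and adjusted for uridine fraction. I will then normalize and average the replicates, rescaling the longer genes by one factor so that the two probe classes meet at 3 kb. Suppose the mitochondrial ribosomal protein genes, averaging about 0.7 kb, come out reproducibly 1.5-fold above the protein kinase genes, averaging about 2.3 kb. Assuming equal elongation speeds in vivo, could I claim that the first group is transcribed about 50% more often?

With equal elongation speeds, polymerase density is proportional to transcription frequency, so your claim rests on whether the corrected signal measures density equally well in both groups. The genomic DNA division handles differences in spotted DNA and probe size, and the uridine adjustment handles composition. Three cultures make chance an unlikely explanation, although any bias of the method will repeat in all three.

Your groups differ more than threefold in length. Does run-on signal really grow in proportion to ORF length, as the genomic signal roughly does? Polymerases move during labeling, and some pass beyond the probed sequence. If their label simply went undetected, short genes would suffer most, which could not explain your result. But others enter from upstream, and label added beyond the stop codon can still reach the spot while attached to RNA that pairs with the probe. Such end contributions need not grow with the ORF, so dividing by length favors short genes. Likewise, if polymerases near the promoter are more numerous or resume more readily in permeabilized cells, a long probe dilutes that bright stretch more than a short one.

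The effect could be large enough to matter. For illustration, an extra signal equivalent to 300 bases would inflate a 0.7 kb gene by 43% and a 2.3 kb gene by 13%. That produces a 1.26-fold difference at identical transcription rates, and about 650 bases would produce your entire result. Rescaling the genes above 3 kb cannot help, because it joins the two probe classes while leaving any slope below 3 kb untouched. Yet simply flattening that slope could erase real biology, since short genes may truly be transcribed more often.

I would therefore not claim 50% from these data, though I cannot tell how much of it is bias. Run the arrays, but compare each category with other genes of matching length, and claim a rate difference between these two only if a brief 4-thiouracil pulse in living cells supports it.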